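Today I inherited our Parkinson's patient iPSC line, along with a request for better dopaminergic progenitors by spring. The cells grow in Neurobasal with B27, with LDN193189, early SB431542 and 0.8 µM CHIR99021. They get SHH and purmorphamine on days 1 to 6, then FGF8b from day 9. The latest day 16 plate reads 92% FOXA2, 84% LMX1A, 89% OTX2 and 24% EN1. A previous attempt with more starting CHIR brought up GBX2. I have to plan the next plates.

More starting CHIR seems to push these cells toward hindbrain, so what else could limit EN1? I notice that they spend their last ten days without added Hedgehog agonist. I can't take 92% FOXA2 as proof that the exposure sufficed, because that marker fills the dish before midbrain identity is settled.

I'll make purmorphamine duration my only variable. One set of wells stops on day 6, and its partner stays at 2 µM until both are fixed on day 16. SHH protein keeps its present schedule in both. I'll repeat this from three separate thaws, as the effect has had little independent testing.

If withdrawal is the problem, I should see many more EN1/LMX1A double-positive cells per hundred nuclei, with the three high percentages barely shifting. I'll accept the longer exposure if that happens consistently, FOXA2 holds, the cells co-express OTX2, and GBX2 and KROX20 remain low.

Afterward I can separately try 7 µM CHIR from day 11. I'll also mature spare wells to see whether TH-positive neurons retain EN1 and FOXA2.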